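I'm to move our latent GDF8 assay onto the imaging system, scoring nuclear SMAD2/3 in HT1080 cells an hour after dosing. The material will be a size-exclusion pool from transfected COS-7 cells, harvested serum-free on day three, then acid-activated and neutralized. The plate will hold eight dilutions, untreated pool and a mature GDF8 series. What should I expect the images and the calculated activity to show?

The event I'm scoring lies downstream of several different inputs. Whenever they share a readout, attributing all of it to my favourite makes that one look too large. Recordings of the sodium channel Nav1.9 have this problem: a brief current needs a partner protein, but a slower one, probably from channels reopening, doesn't. Taking the overall maximum can report the first where only the second exists.

I expect little nuclear staining with untreated pool and a graded increase after acid. But a latent host factor such as TGFβ would give the same pictures, and the standard curve would turn them into extra GDF8. Acid-induced background occurs with HEK293T preparations, though its origin is unsettled. Whether it inflates this assay needs testing.

I'll duplicate the non-saturating doses with 100 nM GASP1, which selectively inhibits GDF8 and GDF11, and verify that it silences the standard. Nuclear scores become concentrations before any subtraction, and only the portion GASP1 removes gets reported. Empty-vector COS-7 medium, matched for volume, fractions and acid treatment, should account for the rest. For an acid-free confirmation, I'll put latent pool on cells expressing its activating protease, TLL2, where real GDF8 should give nuclear staining that GASP1 prevents.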